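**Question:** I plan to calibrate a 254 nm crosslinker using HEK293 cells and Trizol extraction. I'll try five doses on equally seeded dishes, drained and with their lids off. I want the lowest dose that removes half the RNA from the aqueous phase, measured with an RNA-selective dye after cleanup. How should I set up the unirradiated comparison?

**Best answer:** People usually worry about plastic or medium absorbing the UV, but your dishes will be open and drained.

The subtler issue is comparing separate extractions. A blank misleads when the sample's reading includes extra material that the blank lacks. That happens at the Trizol interphase, where crosslinked complexes bring additional free protein with them. It's why calling a protein an RNA binder takes isotope-labeled cells pooled before extraction, followed by an RNase-dependent gel shift.

For that bias to reach you, though, free protein would have to count toward your reading. It may well accumulate at your interphases, but you're measuring purified RNA from another layer.

Use ordinary, separately extracted controls. Handle unirradiated dishes alongside the rest, collect the same aqueous volume from every tube, and divide each RNA yield by the unirradiated mean. Take the lowest dose that brings this to 0.5 or below.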